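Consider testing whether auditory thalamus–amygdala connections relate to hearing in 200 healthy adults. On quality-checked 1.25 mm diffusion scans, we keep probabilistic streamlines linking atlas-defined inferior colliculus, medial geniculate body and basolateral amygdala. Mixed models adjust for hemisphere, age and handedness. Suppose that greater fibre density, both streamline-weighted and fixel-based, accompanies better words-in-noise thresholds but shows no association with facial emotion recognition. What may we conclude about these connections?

Requiring the inferior colliculus will exclude some geniculate–amygdala streamlines, so we should ask whether that selection could create the association. To do so, it would have to favour denser estimates in people who hear better for reasons unrelated to their fibres. The same rule applies to everyone, and it follows the anatomy of interest, since the colliculus supplies the main ascending auditory input to the medial geniculate body. Retaining fewer streamlines would chiefly add noise, which tends to weaken a correlation. The fixel-based measure also agrees, and although it samples the same tract, it estimates density from the local diffusion signal and depends much less on how many streamlines survive. The requirement therefore defines the route being studied without undermining the result.

We may conclude that, in healthy adults, greater fibre density along the reconstructed colliculus–geniculate–amygdala route is associated with better recognition of words in noise, after adjustment for hemisphere, age and handedness. This correlation is consistent with a role in hearing, with no evidence here of a relationship to facial emotion recognition.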